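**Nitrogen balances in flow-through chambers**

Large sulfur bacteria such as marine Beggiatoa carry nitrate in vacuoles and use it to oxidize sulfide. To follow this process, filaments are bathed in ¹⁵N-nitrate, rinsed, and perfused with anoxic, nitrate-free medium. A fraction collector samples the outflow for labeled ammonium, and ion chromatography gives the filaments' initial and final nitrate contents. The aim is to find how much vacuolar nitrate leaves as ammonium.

The two measurements count different things. Chromatography detects all nitrate, whereas the outflow assay registers only labeled nitrogen. Since incoming tracer mixes with whatever the vacuoles already held, a direct comparison understates conversion. Prior starvation is no guarantee against this. If half the reserve is unlabeled, half its ammonium escapes notice.

As perfusion begins, set aside at least three portions of rinsed filaments. Lyse them by freezing and thawing, account for nitrate in clinging water, and measure ¹⁵N-nitrate as a fraction, f, of total nitrate. Repeat this for every loading, as enrichment cannot reliably be predicted.

Sum the excess ¹⁵N-ammonium in all collected fractions and in the chamber. Divide by f to obtain the ammonium derived from the vacuoles, then by the total nitrate decrease to obtain the yield. Correct other products in the same way before invoking assimilation or leakage.

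A single f suffices only while enrichment remains stable. Test the inflow for contaminating nitrate, and sample filaments again if uptake is possible.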